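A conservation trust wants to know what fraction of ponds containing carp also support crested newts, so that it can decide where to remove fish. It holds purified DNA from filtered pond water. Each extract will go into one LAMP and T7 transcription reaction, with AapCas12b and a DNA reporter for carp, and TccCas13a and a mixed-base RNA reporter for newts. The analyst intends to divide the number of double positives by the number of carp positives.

That ratio is meaningful only if the newt signal requires newt DNA. Fluorescence records reporter cleavage by any enzyme, so the initial rate in the RNA channel is approximately

rate = background + a × [active Cas13a] + b × [active Cas12b].

The analyst assumes that b is zero. Yet AapCas12b can cleave mixed-base RNA, in which case carp alone produce double positives and push the ratio toward one. A blank contains no active Cas12b and says nothing about b. Whether this term matters varies between laboratories, so it must be measured.

First, isolate it by supplying only carp target to the full mixture. Also test each activated enzyme on each reporter at working temperature against no-target reactions. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. If nothing crosses over, the design holds.

Second, if b is appreciable, remove it by changing the substrate. AapCas12b spares poly(U), so read newts with HheCas13a and poly(U), and carp with poly(T). The coefficient a must remain useful, so screen primers and guides and verify HheCas13a's one-pot signal.

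Third, any mixed-base channel retains b, which confines TccCas13a to an internal control. Carp signal must then count as validating a sample, while no signal anywhere means an invalid test. TccCas13a cuts poly(U) somewhat, and using less of that reporter reduces the leak.

Fourth, combine 80 nM of each enzyme–guide complex, 4 µM DNA reporter and, where used, 1 µM poly(U) and 2 µM mixed-base reporter for an hour at 56 °C.

Fifth, run no target, each target and every combination, calculating for each channel

scaled signal = (signal − no-target signal) / highest corrected signal.

Abundant carp target must leave the newt channel at baseline. A stray signal that needs active Cas12b and survives omitting Cas13a calls for another reporter.

Support for this design is limited, so rescreen other buffers, temperatures or Cas12 enzymes. Validate pond extracts and scarce newt DNA amid excess carp DNA before computing the ratio.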